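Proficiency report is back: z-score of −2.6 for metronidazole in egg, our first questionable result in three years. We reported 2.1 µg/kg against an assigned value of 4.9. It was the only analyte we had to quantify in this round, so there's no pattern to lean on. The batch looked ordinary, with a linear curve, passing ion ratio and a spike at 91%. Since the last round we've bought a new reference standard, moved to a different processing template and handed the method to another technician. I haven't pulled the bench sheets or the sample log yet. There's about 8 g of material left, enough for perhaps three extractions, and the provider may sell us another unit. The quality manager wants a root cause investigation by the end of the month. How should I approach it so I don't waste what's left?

Freeze the remainder at −20 °C or colder in the dark now, and extract nothing until you have checked the records.

Start with the sample log, because a month or so as liquid egg in the fridge could cost this much metronidazole without affecting a fresh spike. Then recalculate from raw areas, looking for a roughly twofold template error, and review weights, dilutions and any reconstitution with the technician. Compare the new standard with an independent one, since a shared stock hides errors in spike recovery. None of this consumes sample.

If that doesn't settle it, order another unit and extract it on arrival beside one retained portion. If only the retained portion is low, suspect storage or reconstitution, though any loss may have happened since your original run. If both are low, investigate calibration and extraction. If both are right, suspect an error on the day. Save two portions to verify the fix.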